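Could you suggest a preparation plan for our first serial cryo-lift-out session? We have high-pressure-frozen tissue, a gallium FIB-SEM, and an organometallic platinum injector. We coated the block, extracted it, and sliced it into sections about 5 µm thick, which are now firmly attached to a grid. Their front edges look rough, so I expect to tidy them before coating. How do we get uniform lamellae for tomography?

Put platinum on the section tops before you tidy anything. Slicing exposed new surfaces that the block's coating never reached. Polishing through these bare tops probably carves their irregularities into the leading faces, even at low current. The subsequent coating develops gaps, which seed the thickness streaks known as curtains.

1. Turn the grid perpendicular to the injector and cap the tops for about 20 seconds.
2. Set the grid perpendicular to the ion beam. Polish each face through the cap with a cleaning cross-section at 30 kV, 1 nA, and about 4 µm depth.
3. Return to roughly 10° and coat the faces for about 60 seconds.
4. Thin to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA.
5. Finish to 150–200 nm at 50 pA with 0.4–0.8° of overtilt.

The benefit is unquantified and labs report mixed outcomes, so try one section first. Look for a void-free platinum band and little streaking by cryo-TEM.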